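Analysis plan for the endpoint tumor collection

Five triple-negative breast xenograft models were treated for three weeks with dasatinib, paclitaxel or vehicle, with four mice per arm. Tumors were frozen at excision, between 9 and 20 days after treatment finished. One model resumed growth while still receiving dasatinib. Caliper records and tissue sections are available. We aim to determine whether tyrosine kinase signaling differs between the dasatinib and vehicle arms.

Endpoint samples like these come from tissue that spent weeks under an inhibitor and then days without dosing. Dasatinib leaves plasma quickly, yet its targets in such tissue can remain less phosphorylated one to three weeks later. Predicting recovery from the half-life would waste an informative collection. Our working expectation is continued suppression, and we will dose no further animals until these tumors are analyzed.

**Measurement.** We will tabulate tumor size and collection interval, then label peptides with isobaric tags, keeping each model's arms in one multiplex. Enrichment will use phosphotyrosine antibodies and then metal affinity.

**Normalization.** Loading factors will be the channel medians of the unbound immunoprecipitation fraction. Centering the enriched peptides could remove the widespread reduction we are seeking.

**Testing.** Because models start from very different levels, each site will be expressed as log2(treated intensity / mean vehicle intensity of the same model). Tests across models will receive Benjamini–Hochberg correction, and we will verify the sign in every model.

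**Expected pattern.** We will look for a joint decline in Src family kinases and in tensin, annexin, protein kinase C delta, CDCP1 and delta-catenin. Decreased phosphoproteins will be submitted to kinase enrichment.

**Specificity.** DDR1 and ephrin receptor sites should also decline, while paclitaxel should produce a different profile. We will examine tumor size, total protein and immune infiltration as competing explanations.

**Interpretation.** The model that resumed growth stays in the analysis, since it may be suppressed too. Reduced phosphorylation will not be taken as proof that growth requires these kinases. Bulk RNA sequencing will not serve as a replacement, because it can miss a response that the models share at the phosphosite level.

**Limits.** Support for this expectation is narrow, and no recovery curve is established. We will plot effect size against days off treatment. Separating residual inhibition from lasting tissue change would require intratumoral drug assays and scheduled harvests.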